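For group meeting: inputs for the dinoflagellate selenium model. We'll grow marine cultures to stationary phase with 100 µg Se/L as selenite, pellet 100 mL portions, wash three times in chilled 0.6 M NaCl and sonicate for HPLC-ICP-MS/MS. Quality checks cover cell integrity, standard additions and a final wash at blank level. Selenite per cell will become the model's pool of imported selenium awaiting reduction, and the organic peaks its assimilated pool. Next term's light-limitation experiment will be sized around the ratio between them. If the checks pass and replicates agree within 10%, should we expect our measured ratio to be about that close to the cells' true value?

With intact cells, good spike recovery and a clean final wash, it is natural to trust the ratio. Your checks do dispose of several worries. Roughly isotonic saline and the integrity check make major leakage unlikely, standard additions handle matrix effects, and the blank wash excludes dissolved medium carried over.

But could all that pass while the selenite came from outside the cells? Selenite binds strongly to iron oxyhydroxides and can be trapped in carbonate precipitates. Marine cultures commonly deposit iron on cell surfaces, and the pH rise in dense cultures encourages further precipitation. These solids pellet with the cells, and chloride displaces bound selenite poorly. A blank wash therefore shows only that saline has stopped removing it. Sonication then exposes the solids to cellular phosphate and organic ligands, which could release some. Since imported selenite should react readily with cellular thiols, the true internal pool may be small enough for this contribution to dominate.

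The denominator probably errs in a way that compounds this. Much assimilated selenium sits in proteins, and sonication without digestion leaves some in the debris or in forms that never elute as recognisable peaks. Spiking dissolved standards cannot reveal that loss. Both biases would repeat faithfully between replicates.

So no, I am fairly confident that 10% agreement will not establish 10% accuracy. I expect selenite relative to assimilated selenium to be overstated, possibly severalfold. If phosphate could release bound selenite after sonication, why not let it do so while the cells are intact and the supernatant is still being discarded? It probably competes for the same surface sites, so I would put it in every wash.

The conditions are a result of limited testing rather than something I can derive, and they may not be optimal. Prepare 0.6 M NaCl with 2.4 mM sodium bicarbonate and 25 mM sodium phosphate at pH 7.5, and chill it on ice. Leave out calcium and magnesium, which can precipitate phosphate. Pellet the culture at 5,700 × g for 20 minutes at 4 °C. Resuspend in the wash in a 5 mL tube, spin cold at 3,800 × g for 10 minutes, and remove the supernatant. Wash three times in all, then freeze immediately in liquid nitrogen.

Check the benefit on one culture split between this and your saline wash, comparing the cell extracts. Selenite per cell should drop while the organic peaks hold steady. Total selenium in a digested parallel pellet will show how much those peaks leave uncounted.

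Size next term's experiment only after that comparison, using the phosphate-washed figures, and describe the remaining selenite in the model as wash-resistant and only putatively intracellular.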